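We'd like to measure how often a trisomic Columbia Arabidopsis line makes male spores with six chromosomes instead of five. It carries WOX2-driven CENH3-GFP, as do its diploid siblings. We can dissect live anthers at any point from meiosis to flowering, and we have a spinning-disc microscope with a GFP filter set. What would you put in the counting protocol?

Your answer rests on a small difference in a channel that the specimen may also occupy. Native material there gets counted as target, however well the replicates agree. Microbiologists meet this when estimating dipicolinic acid by ultraviolet absorbance: other substances from bacterial spores can make a nearly empty mutant look normal.

In your anthers, meiocytes, tetrads and young microspores can contain one green autofluorescent dot, transgene or not. It looks like a centromere and is lost only at the mid-uninucleate stage. WOX2 hasn't labelled those cells yet, so five- and six-chromosome spores could both score one, hiding the gains you want to measure.

Specify late uninucleate microspores, which have visible reporter and a single decondensed nucleus. The evidence across labs is mixed, so begin with reporter and nontransgenic bud series under identical settings, and find where control dots are absent and reporter dots clear. Select enlarged, vacuolate spores without mitotic doublets. Count three replicates of at least 100 through whole-nucleus stacks, and compare the distribution with the diploid siblings'.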